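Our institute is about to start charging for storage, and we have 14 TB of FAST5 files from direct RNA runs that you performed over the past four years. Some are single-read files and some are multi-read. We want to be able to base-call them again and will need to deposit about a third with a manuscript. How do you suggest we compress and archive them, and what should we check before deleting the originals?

I'd convert everything to POD5, which preserves the signal losslessly and is Dorado's native input. Expect roughly 30 to 50% savings on gzip-compressed FAST5, often more on single-read files, and less if they already use VBZ.

1. Inventory each run's sample, flow cell and kit, keeping its reports, sequencing summary and existing FASTQs. Extract any basecalls or Tombo annotations you need, because conversion drops them.

2. Run single_to_multi_fast5 from ont_fast5_api on the single-read files, then pod5 convert fast5 on all multi-read files. Include failed reads, keep runs separate and try one small run first.

3. Before deleting, confirm that unique read IDs match for every run, and check the logs for skipped files. Compare signal and calibration values for a sample of reads, then basecall that sample from both formats with the same software, expecting essentially identical results.

4. Archive the basecaller and model too. Current Dorado has dropped RNA002, so keep a compatible release, such as 0.9.6, or Guppy 6.5.7.

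5. Ask the repository which format it accepts before deleting the manuscript runs. If it wants basecalled FAST5, deposit those now under embargo.

6. Store two copies in separate locations, one on cold storage, verify checksums after transfer and test a restore.

BLOW5 is an equally good archive if you mainly use nanopolish or f5c.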